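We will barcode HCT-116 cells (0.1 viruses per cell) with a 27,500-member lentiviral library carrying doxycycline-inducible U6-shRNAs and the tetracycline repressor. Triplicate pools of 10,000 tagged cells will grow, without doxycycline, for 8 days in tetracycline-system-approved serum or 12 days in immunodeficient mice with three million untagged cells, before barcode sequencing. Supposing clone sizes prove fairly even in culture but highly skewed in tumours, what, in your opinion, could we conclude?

You could conclude that HCT-116 clones contribute far more unequally to tumour growth than to growth in culture, with a minority coming to dominate in the mouse.

The main question is whether the barcodes are neutral, since tetracycline-repressed U6 promoters can leak and some hairpins could then alter growth. Your culture arm tests this directly. Eight days allows roughly eight to ten doublings, probably at least as many as the tumours achieve in twelve, so widespread, meaningful silencing would have spread out the clone sizes there. They stayed fairly even. For leakage to explain the tumours, weak uninduced knockdown would have to leave growth in culture largely untouched yet drive large differences across many clones in mice. With the same repressor present and no inducer in either arm, that is unlikely, and it does not alter the interpretation.

The rest of the design supports the comparison. At 0.1 viruses per cell, about 95% of tagged cells carry a single integration. With 10,000 cells drawn from 27,500 barcodes, some founders will share a label, but most barcodes will represent one founder, and the modest overlap applies equally to both arms. Triplicates establish whether the skew is reproducible.

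The result would therefore show clonal dominance arising during engraftment and growth in vivo. Whether the successful clones were intrinsically better suited or simply landed in favourable positions is a separate question that clone sizes alone do not answer.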